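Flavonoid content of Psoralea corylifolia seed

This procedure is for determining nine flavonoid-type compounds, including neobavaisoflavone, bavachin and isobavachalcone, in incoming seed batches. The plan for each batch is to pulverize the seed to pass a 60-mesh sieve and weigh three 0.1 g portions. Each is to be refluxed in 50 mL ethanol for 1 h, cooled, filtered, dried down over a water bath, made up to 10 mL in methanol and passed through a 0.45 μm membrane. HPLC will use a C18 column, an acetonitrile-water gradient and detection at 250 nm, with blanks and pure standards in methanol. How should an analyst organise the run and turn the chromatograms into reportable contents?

Heating could cyclise chalcones such as isobavachalcone to flavanones, but this is slow without acid or base, and an hour in ethanol followed by water-bath evaporation should change little. These compounds are nonvolatile and dissolve well in alcohols, so losses should be a few percent at most, roughly, if you rinse the filter, redissolve the oily residue thoroughly and discard the first membrane filtrate. One spiked recovery can confirm that.

Psoralen, isopsoralen and bakuchiol also absorb at 250 nm, but a C18 gradient can separate them from your analytes. Check resolution in a seed extract and finish with a high-acetonitrile wash.

The procedure is suitable as planned. Inject a blank, five or six replicate standards for system suitability, and at least five calibration levels for each compound. Then run the samples, with a check standard and blank about every ten injections and at the end. Identify peaks by retention time and quantify each against its own curve, diluting any above range. Content in mg/g equals concentration in μg/mL × 10 mL × any dilution factor, divided by 1000 times the mass in grams. Report each compound's mean and relative standard deviation across the three portions, state whether moisture was corrected for, and flag results below the quantitation limit.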